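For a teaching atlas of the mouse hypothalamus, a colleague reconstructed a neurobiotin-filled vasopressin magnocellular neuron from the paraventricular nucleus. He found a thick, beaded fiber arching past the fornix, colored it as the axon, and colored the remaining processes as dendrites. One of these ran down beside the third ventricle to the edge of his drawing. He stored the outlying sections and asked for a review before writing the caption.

The drawing needs another pass, because the dendrites were named by elimination. In rats, these neurons can have several axon-like processes, including medial ones that travel among dendrites before descending beside the ventricle. That evidence is slim and does not establish the same for mice, but his own sections allow a check.

He should photograph every origin on the soma and proximal dendrites through focus, then trace each process fully, using the stored sections. An independent process is axon-like if it keeps a constant diameter over a long distance, contains vesicular glutamate transporter 2, or divides extensively into fine beaded strings. A branch of the main axon is a collateral. Short, finely beaded offshoots of dendrites need their own color and no firm label.

Where staining ends at a myelinated tract, he should inspect the tract's onward course and targets, drawing any gap as an inferred connection. The caption should give minimum counts of origins and branch points by class, both including and excluding the ambiguous offshoots.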